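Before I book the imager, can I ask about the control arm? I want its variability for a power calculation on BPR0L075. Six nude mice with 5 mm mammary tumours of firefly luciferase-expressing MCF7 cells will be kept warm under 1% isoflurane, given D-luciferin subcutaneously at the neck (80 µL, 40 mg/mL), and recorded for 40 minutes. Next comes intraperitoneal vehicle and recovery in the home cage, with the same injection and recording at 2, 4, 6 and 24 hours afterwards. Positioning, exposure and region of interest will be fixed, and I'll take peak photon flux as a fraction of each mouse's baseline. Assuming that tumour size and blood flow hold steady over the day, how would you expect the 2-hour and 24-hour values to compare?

Repeated luciferin imaging relies on a tumour with stable luciferase expression, enough oxygen and ATP, and a blood supply that delivers substrate reproducibly. It also assumes that each dose has largely cleared before the next. The method is well suited to small, superficial xenografts, and a 5 mm mammary tumour in a warm nude mouse fits that description. Clearance is the assumption most stretched by moving from daily to two-hourly imaging.

The dose is 3.2 mg, or roughly 130 mg/kg. After subcutaneous injection, light typically peaks at about 10 to 20 minutes and then declines with a half-life of roughly half an hour. Because vehicle follows the 40-minute baseline recording, the 2-hour injection comes at least 160 minutes after the first. That allows around four to five half-lives, leaving perhaps 3 to 10% of the earlier peak, and less by the time the new peak arrives. Inflating the reading by a quarter would require considerably slower clearance. Carryover is therefore real but probably smaller than ordinary injection-to-injection variation, and one frame taken before each injection would measure it.

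Repeated anaesthesia could also alter absorption or depress the signal through cooling and dehydration. However, the isoflurane is light, the mice are warmed and recover between sessions, and blood flow is assumed steady. Recording for 40 minutes also captures the peak even if its timing shifts, so a large bias is unlikely.

The 2-hour and 24-hour values should be similar, both near 1.0 of baseline, with at most a slight upward nudge at 2 hours. As a rough planning figure, individual ratios may scatter by 20 to 30%, mostly from substrate delivery. The control arm is suitable as designed, and the observed standard deviation of the log ratios at the intended endpoint can go into the power calculation.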